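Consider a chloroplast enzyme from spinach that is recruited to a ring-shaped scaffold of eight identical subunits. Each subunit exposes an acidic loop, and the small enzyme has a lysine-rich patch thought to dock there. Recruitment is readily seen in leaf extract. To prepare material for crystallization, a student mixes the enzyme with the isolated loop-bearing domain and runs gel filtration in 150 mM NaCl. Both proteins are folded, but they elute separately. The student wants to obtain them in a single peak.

Salt screens the attraction between charged surfaces, and a column dilutes and separates partners as they let go. A conventional reduction to 50 mM NaCl may still leave ten times too much. Some complexes need about 5 mM and mostly dissociate at twice that, so begin nearly salt-free.

Dialyze both proteins into 20 mM HEPES, 5 mM NaCl, pH 7.2, and equilibrate the column in the same buffer. Mix with the smaller partner in twofold molar excess and leave on ice for five minutes. Inject only if there is no precipitate, since aggregation rules out this approach.

Look for co-elution by SDS-PAGE against runs of each protein alone. Free enzyme may stick to the resin. This loss is acceptable, but it is no evidence of binding. Recover the enzyme with high salt and re-equilibrate thoroughly.

These concentrations rest on limited evidence, so locate the actual limit using 5, 10, 20, 50 and 150 mM NaCl. Because low salt favors nonspecific contacts, confirm the complex by native mass spectrometry near 5 mM ammonium acetate. Its relevance in the chloroplast requires separate tests.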